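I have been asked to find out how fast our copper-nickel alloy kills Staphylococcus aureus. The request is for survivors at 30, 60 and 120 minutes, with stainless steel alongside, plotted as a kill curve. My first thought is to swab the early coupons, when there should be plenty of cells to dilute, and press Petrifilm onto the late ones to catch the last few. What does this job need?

That switch would put a change of sampler in the middle of my curve. For at least some S. aureus strains on this kind of alloy, pressed films read higher than swabs, usually by a few hundred times. My late points could suggest that killing had stalled, or even that the cells had multiplied.

Could I splice the halves with an overlapping time point? No, because on one product the ratio can climb from a few-fold to over ten thousand-fold inside half an hour. Calibrating on steel is no help either, since the methods come close there at high counts anyway. Nor can I simply choose the correct one, as nobody knows which is nearer the real number of survivors.

I need a complete series for any method I use. Each sample gets its own 20 cm² area with 100 µL of inoculum, and each alloy area gets a steel partner sampled identically at the same time. Zeros go down as below detection.

I will prepare enough coupons for both methods throughout, and plot two labelled curves of log10(steel/alloy).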